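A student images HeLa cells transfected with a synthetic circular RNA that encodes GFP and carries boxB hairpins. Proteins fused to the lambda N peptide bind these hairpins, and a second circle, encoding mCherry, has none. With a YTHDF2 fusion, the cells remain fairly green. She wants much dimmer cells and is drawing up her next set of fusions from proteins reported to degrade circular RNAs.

**How does the remaining fluorescence arise?** It reflects how much circle survives and how well it is translated, so a repressor need not attack an RNA end.

**Which fusions should come next?** She should try CNOT7 and DCP1A, which can cut output roughly tenfold despite the missing tail and cap. Catalysis is a poor guide, as inactive CNOT7 still represses.

**How should she choose?** She should divide each fusion's background-corrected GFP/mCherry ratio by a neutral fusion's ratio and take the lowest. The limited evidence concerns MS2 tethering, so boxB needs this check.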